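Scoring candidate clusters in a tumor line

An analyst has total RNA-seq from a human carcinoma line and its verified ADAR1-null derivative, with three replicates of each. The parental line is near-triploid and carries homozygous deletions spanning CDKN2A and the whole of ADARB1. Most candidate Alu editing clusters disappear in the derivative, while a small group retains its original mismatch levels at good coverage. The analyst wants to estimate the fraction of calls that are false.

Persistence after ADAR1 loss is misleading when cells still make ADAR2, which can support a substantial part of repeat editing, particularly in introns. Such cells require a double knockout before survivors can be called false. Here, however, ADARB1, the gene encoding ADAR2, is already deleted. The derivative lacks both active mRNA-editing ADARs, and the ordinary comparison is sound.

Define clusters in the pooled parental samples, then measure E = G/(A+G) at the same reference adenosines in both lines. Exclude regions with inadequate coverage. Accept clusters that lose at least 85% of their signal, count essentially unchanged clusters as false, and list intermediate cases separately. Divide the false count by the number of evaluable clusters, and report the ambiguous fraction beside it. The small persistent group belongs in the false count, with genomic variants and misalignment as likely sources. No additional knockout is needed.

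Reports of how much editing outlasts ADAR1 loss are mixed, so confirm the background directly. Clusters called independently in the derivative should show no excess of editing-type transitions over C-to-T and G-to-A controls.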